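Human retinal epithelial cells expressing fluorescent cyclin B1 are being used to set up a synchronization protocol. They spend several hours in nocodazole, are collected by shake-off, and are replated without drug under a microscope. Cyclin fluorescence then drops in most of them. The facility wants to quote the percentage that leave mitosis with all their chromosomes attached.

Cyclin B disappears whenever APC/C acts on it, whether or not attachment is complete. Hence

satisfied exits = all exits × (1 − s),

where s is the share that slip past an active checkpoint. Removing nocodazole does not guarantee s = 0. In budding yeast washed after a long arrest, s can exceed one half. That proportion is not established for mammalian cells, so measure yours. Image tagged Mad2 together with cyclin B1, and estimate s as the fraction of exiting cells that retain kinetochore Mad2 when sustained degradation starts.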